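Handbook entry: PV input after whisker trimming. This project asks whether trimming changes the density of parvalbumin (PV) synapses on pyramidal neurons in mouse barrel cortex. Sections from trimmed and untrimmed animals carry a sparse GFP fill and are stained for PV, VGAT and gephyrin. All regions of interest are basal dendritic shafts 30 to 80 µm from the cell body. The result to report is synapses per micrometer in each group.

Gephyrin goes undetected more often at somatic PV synapses than at dendritic ones, which distorts comparisons between those compartments. This project samples only dendrites, so ordinary gephyrin scoring is appropriate.

1. Find PV boutons that touch the shaft and contain VGAT, because contact alone admits false positives.
2. Count those facing gephyrin within the fill, since this assigns the synapse to your cell.
3. Divide by shaft length so that segments are comparable, and compare the groups.
4. Note that absolute densities run modestly low, because gephyrin misses about a tenth of dendritic PV synapses.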